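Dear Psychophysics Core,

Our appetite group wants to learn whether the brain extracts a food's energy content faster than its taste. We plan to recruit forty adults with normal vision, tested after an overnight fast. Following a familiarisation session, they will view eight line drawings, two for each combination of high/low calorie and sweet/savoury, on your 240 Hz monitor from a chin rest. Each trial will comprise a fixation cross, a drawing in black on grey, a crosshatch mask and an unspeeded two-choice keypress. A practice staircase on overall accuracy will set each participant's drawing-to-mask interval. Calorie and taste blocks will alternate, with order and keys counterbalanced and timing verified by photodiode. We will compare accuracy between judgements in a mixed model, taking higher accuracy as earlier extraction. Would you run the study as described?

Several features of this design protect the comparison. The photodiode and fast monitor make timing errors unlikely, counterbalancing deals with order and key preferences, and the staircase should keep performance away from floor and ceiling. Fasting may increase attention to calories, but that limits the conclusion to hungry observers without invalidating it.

The harder question is whether the crosshatch hides all eight drawings equally, which a staircase on overall accuracy cannot establish. If the poorly seen drawings are mostly savoury, seeing nothing becomes a clue to answer "savoury", and taste accuracy rises without any faster extraction. This requires visibility to follow a category and guesses to lean towards it. Equally visible items, or hidden items split evenly in both judgements, give no such advantage. With only two familiar drawings per combination, an accidental imbalance is a real risk.

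The study should therefore begin with a masked present/absent test of each drawing, using 50% blanks and intervals from chance to ceiling. Adjust individual contrasts until d′ is similar at intermediate intervals, then use those settings for both judgements.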